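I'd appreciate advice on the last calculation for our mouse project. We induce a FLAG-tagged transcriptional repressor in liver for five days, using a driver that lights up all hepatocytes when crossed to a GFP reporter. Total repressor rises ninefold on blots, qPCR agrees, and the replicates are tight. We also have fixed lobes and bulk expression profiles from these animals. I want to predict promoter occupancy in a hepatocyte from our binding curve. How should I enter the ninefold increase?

Section those fixed lobes before entering anything. Ninefold could mean that all hepatocytes rose moderately or that a few rose enormously. GFP cannot distinguish these, because your repressor may be produced or cleared differently from cell to cell. Tight replicates and matching qPCR only make you surer of the average.

1. Stain induced and uninduced sections for FLAG, using animals of the same age, dose and five-day exposure as for the blots. This is the step that matters most.
2. Find cells by DAPI, so that FLAG-negative hepatocytes enter the count. Keep the brightest below saturation and subtract background.
3. Plot the intensities. If the population has moved up as one, ninefold is a reasonable input. If not, draw a cutoff from the uninduced livers and obtain the positive fraction, f, for each mouse.
4. Calculate the positives' mean level as R = [9 − (1 − f)r]/f, with r the negatives' level relative to baseline. For illustration, f = 0.4 and r = 1 give 21-fold, while the median hepatocyte has not changed. This assumes comparable cell sizes and starting levels. Faint induction below your cutoff makes R too high, and unresponsive non-hepatocyte material in the lysate makes it too low.
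5. Bootstrap over mice and repeat with other cutoffs. Check R against the images, using an antibody to total repressor, since FLAG misses the endogenous baseline. Nuclear signal need not track total protein exactly.
6. Read occupancy from the curve at R and at r, then average with weights f and 1 − f. Binding saturates, so occupancy at the mean dose can be badly wrong. Direct repression will also look weaker in your bulk profiles than it is in responders.

If no antibody works, call ninefold a liver average and show predictions across plausible fractions. There is too little evidence to say how common such patchiness is, and your sections may well prove uniform.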